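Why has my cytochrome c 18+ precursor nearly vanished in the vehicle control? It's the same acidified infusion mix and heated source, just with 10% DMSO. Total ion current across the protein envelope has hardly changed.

The DMSO has most likely shifted the distribution to lower charge. With the envelope's total unchanged, the protein is still ionising well. In a heated source, roughly 5 to 15% DMSO can lower the charge even of an acid-unfolded protein, possibly by compacting it in the droplets. The 18+ usually sits on the upper edge of the envelope, where losing a charge or two costs a lot.

1. Overlay full scans with and without DMSO. I'd look first around 14+ and 15+ (about m/z 884 and 825 for the horse protein). The effect varies between labs and DMSO can also supercharge, so check both directions. If the envelope has moved, choose a strong precursor in the 10% vehicle control, reoptimise the collision energy, and match DMSO across all samples.

2. If the envelope hasn't moved much, look just above the 18+ for DMSO adducts spaced about 4.3 m/z apart. These would fall outside a narrow isolation window, and slightly more source heat or declustering voltage should clear them.

3. If you need 18+ specifically, for example to compare with earlier fragmentation data, remove the DMSO with a C4 tip or trap and return to your usual infusion mix. Diluting to below about 3% DMSO is quicker and may be enough, but even 1% can affect charging, so test it on the control first.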